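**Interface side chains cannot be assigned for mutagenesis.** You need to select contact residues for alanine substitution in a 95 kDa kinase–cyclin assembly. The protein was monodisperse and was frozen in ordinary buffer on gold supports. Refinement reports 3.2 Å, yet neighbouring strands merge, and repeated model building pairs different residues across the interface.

Check directional resolution before choosing mutants. Preferred orientation can blur one axis despite a respectable overall figure, and stage tilt gives incomplete recovery through effectively thicker ice.

If views are concentrated, remake the grids using 0.4 mg/mL protein plus 200 µM lysine-rich additive peptide (the 21-residue, cyclin B1-like type). This remedy is not widely validated, so compare it with additive-free grids by refining a minimum of 500 movies each in 3D. Start full acquisition once angles are well distributed and streaks have gone. Assign contacts from the new map.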